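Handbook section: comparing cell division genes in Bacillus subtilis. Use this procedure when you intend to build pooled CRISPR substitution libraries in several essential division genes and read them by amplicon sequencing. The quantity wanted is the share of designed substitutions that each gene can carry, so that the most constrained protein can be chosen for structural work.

An edit detected after recovery can still disappear as the cells keep growing. In essential E. coli genes, this makes early tolerance estimates higher than late ones, by different amounts in different libraries. Check the timing in Bacillus as you go.

1. Sequence the recovery sample, so that later losses can be measured.
2. Expand overnight, then passage every library in triplicate for about 15 generations, summing log2(final OD/starting OD). Keep OD600 at or below 0.5 and transfer enough cells to avoid chance losses.
3. Sample at 0, 5, 10 and 15 generations to see whether dropout levels off.
4. Follow control edits. Known lethal edits that are still falling call for longer passaging, while widespread loss of synonymous edits calls for checking depth and bottlenecks.
5. Subsample to equal reads per variant so that depth is comparable, then divide detected by designed edits.

This endpoint is workable, though not shown to judge viability better, and it may exclude living slow growers. Rank the genes at the shared endpoint and report each drop since recovery.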